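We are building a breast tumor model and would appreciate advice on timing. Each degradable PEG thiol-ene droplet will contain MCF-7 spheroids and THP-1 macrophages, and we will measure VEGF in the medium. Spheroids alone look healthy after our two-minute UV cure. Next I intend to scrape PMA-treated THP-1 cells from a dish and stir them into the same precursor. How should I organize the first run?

Move the PMA treatment to after gelation. Healthy spheroids tell you little about how macrophages will cope, because tolerance varies even between states of one cell line. THP-1 cells matured in a dish can survive encapsulation poorly where their monocyte precursors do well. Free radicals are suspected, and scraping may add injury.

Add untreated suspension THP-1 cells at 5 million/mL, cure the droplets, and incubate them with 200 nM PMA for 72 hours in RPMI containing 10% serum. Wash at least twice before collecting VEGF in fresh medium without PMA. Your spheroids will now encounter PMA too, and MCF-7 cells respond to it, so include spheroid-only gels with and without that treatment.

Experience elsewhere is mixed, and your coculture needs its own validation. Score viability on days 1, 3, and 7, and compare CD11b and CD68 in recovered cells with dish-grown macrophages and untreated embedded monocytes. Report VEGF relative to viable cell number. If exposing the spheroids to PMA is unacceptable, compare survival under both orders on a small scale before committing to pre-differentiated cells.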